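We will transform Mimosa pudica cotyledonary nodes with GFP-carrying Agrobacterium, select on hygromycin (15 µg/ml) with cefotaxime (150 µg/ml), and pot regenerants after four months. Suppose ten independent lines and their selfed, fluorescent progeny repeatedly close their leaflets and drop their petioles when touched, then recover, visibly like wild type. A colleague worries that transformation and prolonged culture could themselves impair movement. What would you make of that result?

Mimosa moves by means of pulvini, the motor organs at the bases of its leaflets and petioles. Touch triggers an electrical signal, motor cells release potassium and chloride, and water follows, so that loss of turgor folds the leaflets and drops the petiole. Recovery requires the cells to take those ions up again at a cost in energy. A plant that repeatedly closes and reopens must therefore have working touch perception, signalling, motor tissue and turgor restoration.

The colleague's concern is reasonable beforehand, since a T-DNA insertion can disrupt a gene, and months of culture with antibiotics can cause somaclonal variation or lingering stress. For that to undermine the method, however, the regenerants would have to move poorly, and these do not. Ten independent lines represent different insertion events, and all respond after going through the full procedure. Their fluorescent progeny show that movement also persists in seed-grown plants that inherit and express the transgene. Visual comparison could miss a small change in speed or angle, but that would not alter the finding that the plants respond and recover.

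I would conclude that this procedure yields stable, heritable GFP transformants with visibly normal touch-induced leaflet closure, petiole drop and recovery. The result answers the colleague's worry, and the method is a sound basis for studying movement genes, with these GFP lines serving as suitable transformed controls.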